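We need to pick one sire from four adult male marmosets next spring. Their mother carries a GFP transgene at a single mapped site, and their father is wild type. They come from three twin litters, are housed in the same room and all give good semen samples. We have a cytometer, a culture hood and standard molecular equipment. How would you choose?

Multiple insertions segregating separately would be most people's worry, but your line has only one.

I would look instead at whether each candidate's marker could have come from someone else. Labels that part company with their source make it seem more widespread than it is. When injected cells are tracked with radioactive metal, metal from dying cells lodges in bone and mimics their arrival.

Your males will have received blood stem cells from their twins, so a non-carrier could look positive and cost you a breeding season.

Even sperm can mislead. Such a male can show around a third fluorescent sperm despite careful gating, with no detectable transgene in their DNA. The evidence is thin and the route unproven. Grow skin fibroblasts, freeze and thaw them, and allow at least five further days of culture to deplete blood cells. Test these and sperm by PCR with a host-gene control. Take a male positive in both, and expect about half his offspring to be carriers.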